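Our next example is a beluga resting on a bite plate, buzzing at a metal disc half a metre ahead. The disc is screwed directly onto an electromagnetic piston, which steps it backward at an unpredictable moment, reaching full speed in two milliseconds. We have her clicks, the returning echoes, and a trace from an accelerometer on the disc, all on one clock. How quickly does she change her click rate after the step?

An echolocator's sonar reveals movement only once the echo changes. When you tug a sphere on a loose tether, tightening and rotation excite the sensor before that happens, so you start the clock where echo range reverses. But look at this mounting. The disc is fixed to the piston and the whale is stationary, so range begins growing essentially as soon as the sensor responds. Go ahead and use accelerometer onset. Find when her click rate first departs from its ordinary variation, subtract the onset time, and you have her latency.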